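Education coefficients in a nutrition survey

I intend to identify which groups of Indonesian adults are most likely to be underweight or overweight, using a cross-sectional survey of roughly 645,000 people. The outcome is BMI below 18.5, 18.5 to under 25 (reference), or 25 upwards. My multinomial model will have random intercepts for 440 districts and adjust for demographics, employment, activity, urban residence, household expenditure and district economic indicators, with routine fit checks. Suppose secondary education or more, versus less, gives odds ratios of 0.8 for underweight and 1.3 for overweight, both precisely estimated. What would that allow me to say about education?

The three categories discard variation within each BMI band, so someone at 25.1 counts the same as someone at 35. That would matter if you wanted to describe severity or the whole distribution. Your question is who falls into the underweight and overweight groups, however, and these conventional thresholds define those groups directly. With about 645,000 people, the loss of precision is negligible. Separate categories also let education relate differently to each end of the distribution, which a single model of mean BMI would not show. Another cut-off could change the size of an odds ratio, but would not invalidate this one.

You can say that, at the same values of the other covariates and the district effect, adults with secondary education or more have about 20% lower odds of being underweight rather than normal weight, and about 30% higher odds of being overweight rather than normal weight, than adults with less education. Because household expenditure and urban residence are in the model, these associations hold beyond the measured differences in those factors.

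Report them as differences in odds, and use predicted probabilities if you want to show the gaps in prevalence. The cross-sectional design describes who is affected without establishing that schooling causes the difference. For your purpose, the reading is clear: other measured things being equal, underweight is more concentrated among less educated adults, and overweight among more educated adults.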